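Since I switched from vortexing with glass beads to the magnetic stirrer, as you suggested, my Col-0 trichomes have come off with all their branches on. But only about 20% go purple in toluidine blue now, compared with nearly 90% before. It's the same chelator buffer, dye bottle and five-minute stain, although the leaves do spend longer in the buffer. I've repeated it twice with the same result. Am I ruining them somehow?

Probably not. Gently stirred trichomes should get about an hour in toluidine blue, whereas five minutes is enough for vortexed ones. The likely, though unproven, reason is that yours are now intact enough to slow the dye's entry, while vortexing let it in by snapping branches and scuffing the surface. The longer chelator soak could also be extracting the pectin that binds the dye, but that's less likely.

Keep the stirrer and stain aliquots in the dark for 5, 30, 60 and 120 minutes. Pick a time at which the purple fraction has stopped rising, and treat all samples you're comparing identically.

For a quick check, rinse a few, crack them under a coverslip and stain for five minutes beside an uncrushed sample. Purple spreading from the breaks points to slow access.

If they're still pale after the long stain, wash three times in water and restain, since leftover buffer salts compete with the dye. Try ruthenium red on another aliquot, too. If that turns red, pectin is present, so briefly vortex the portion you want for toluidine blue with beads, saving the rest for morphology.

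Suspect pectin loss only if both ruthenium red and prolonged toluidine blue are weak. In that case, go back to your old buffer time, collecting released trichomes every 10 to 15 minutes and rinsing them straight away. A few scraped from a fresh leaf make a handy positive control that has never seen chelator, but they're damaged, so faster staining doesn't mean more pectin.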